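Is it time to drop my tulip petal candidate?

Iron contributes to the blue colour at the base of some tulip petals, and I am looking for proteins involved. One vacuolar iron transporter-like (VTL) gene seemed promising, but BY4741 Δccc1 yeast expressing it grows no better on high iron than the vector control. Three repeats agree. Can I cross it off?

Keep it until you have tested it in DY150 Δccc1, a W303 derivative. A functioning VTL can rescue there yet appear inactive in BY4741, and repeats in one background cannot uncover that. Spot fivefold dilutions on selective galactose plates with and without 5 mM FeSO4, including wild-type, empty-vector and Arabidopsis VIT1 controls in DY150. Even partial improvement over the empty-vector mutant counts. Evidence for this strain difference is scant, so the retest may also be negative, but your present result is inconclusive without it.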